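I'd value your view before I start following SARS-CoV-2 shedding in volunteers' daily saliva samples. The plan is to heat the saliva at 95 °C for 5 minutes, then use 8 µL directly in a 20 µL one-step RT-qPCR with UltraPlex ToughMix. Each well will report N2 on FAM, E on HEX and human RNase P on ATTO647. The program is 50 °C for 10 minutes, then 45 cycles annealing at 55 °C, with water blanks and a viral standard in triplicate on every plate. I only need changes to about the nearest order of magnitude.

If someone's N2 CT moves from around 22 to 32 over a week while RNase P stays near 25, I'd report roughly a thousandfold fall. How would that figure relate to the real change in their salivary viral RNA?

I start with the arithmetic: ten cycles is 1,024-fold at perfect doubling and about 600-fold at 90% efficiency. Both round to three orders of magnitude. Efficiency would have to fall below roughly 78% before the change rounded to two, which is unlikely for a working N2 assay. Since I'm comparing one person's saliva with their own, any constant fractional loss during heating or reverse transcription cancels.

Competition in the multiplex might not cancel, though. In the first sample N2 comes up before RNase P, whereas in the second it trails by seven cycles, so the human product could consume reagents and delay it, exaggerating the fall. That delay would need to approach two cycles to change the rounded answer. Each target has its own primers and probe, the mix is designed for multiplexing, and RNase P at 25 is an ordinary load. I would expect a small effect at CT 32, with real trouble mainly near the detection limit. A normally shaped late N2 curve and a similar shift in E would support that.

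I also ask whether the saliva itself differs between days. Steady RNase P argues against large changes in cellular content or PCR inhibition, although its signal comes partly from DNA and cannot certify RNA recovery. Still, recovery would have to differ about threefold or more between identically handled samples to matter at this resolution. That could affect an occasional specimen, but I see no reason for it to drift systematically, and the intervening daily samples would expose an odd one.

I would therefore report roughly a thousandfold fall. It should match the real change in salivary viral RNA concentration to within a few-fold, which meets your order-of-magnitude requirement.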